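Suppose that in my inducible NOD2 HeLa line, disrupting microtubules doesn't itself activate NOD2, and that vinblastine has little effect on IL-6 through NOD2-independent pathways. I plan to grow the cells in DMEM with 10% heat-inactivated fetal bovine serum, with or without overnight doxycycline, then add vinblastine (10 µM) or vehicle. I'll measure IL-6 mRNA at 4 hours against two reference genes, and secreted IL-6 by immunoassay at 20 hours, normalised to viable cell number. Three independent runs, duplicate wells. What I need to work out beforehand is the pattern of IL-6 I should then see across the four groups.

Doxycycline induces NOD2, which responds to muramyl dipeptide by signalling through RIPK2 and NF-κB to drive IL-6 transcription. Overexpressed NOD2 can also signal a little without added ligand, so induction alone may lift the baseline. Vinblastine at 10 µM will disrupt microtubules, but on my assumptions that neither activates NOD2 nor produces much IL-6 by another route.

Could serum supply a ligand? It can contain traces of peptidoglycan, which heat inactivation would not destroy. All four groups share that serum, though, so steady uptake would simply contribute to the baseline of both induced groups. To create an apparent drug response, the serum would need enough active material and vinblastine would have to increase its delivery to the cytosol substantially. Microtubule disruption generally slows endosomal traffic, and I have no particular reason to expect such an increase here.

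I therefore expect uninduced cells with vehicle to give low, basal IL-6, and uninduced cells with vinblastine to give about the same. Induced cells with vehicle should be at that level or somewhat higher, depending on NOD2 expression. Induced cells with vinblastine should be about level with induced cells given vehicle.

This pattern should hold for both the 4-hour mRNA and the 20-hour protein per viable cell. The vinblastine-to-vehicle ratio should be near one with or without doxycycline, with no extra rise from combining the two.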